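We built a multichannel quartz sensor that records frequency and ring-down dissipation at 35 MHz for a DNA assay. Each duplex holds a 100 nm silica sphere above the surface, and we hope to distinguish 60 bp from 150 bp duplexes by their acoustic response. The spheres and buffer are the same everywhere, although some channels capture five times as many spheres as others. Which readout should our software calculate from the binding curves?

Have it calculate a = ΔD/|Δf|^0.85, with both signals zeroed just before the spheres arrive. Confirm that this stays level during binding once above noise, then take its geometric mean for each channel. Longer tethers should give larger a.

The exponent is needed because elevated spheres interact through the fluid, making dissipation increase as roughly coverage^0.85 while frequency responds linearly. Plain ΔD/|Δf| would read about a fifth lower at fivefold loading, mimicking shorter DNA. Projecting that ratio to zero loading cannot fix this, since it keeps rising at the lowest measurable coverages.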